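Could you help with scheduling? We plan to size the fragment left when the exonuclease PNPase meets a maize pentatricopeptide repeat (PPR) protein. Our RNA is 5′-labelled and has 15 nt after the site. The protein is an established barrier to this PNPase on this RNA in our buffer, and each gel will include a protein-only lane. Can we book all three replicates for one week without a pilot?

Contaminating nuclease is the usual fear, but your protein-only lane would expose it.

What catches my eye is that your band requires the protein both to bind and to withstand an advancing enzyme. Such compound readouts lose real positives, much as T cells can recognise normal tissue yet make almost no cytokine, probably because that takes stronger stimulation.

With one yeast PPR protein, an 8-nt tail apparently lets PNPase run through the occupied site. Findings vary between labs, so check any untried protein first by full-length survival of RNA ending 0–1 nt after its site, and map separately with an enzyme such as Dis3.

That failure needs a protein that gives way, however, and yours is known to hold under these very conditions. Keep the tailed RNA, book the three replicates, and size the shortened band as planned.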